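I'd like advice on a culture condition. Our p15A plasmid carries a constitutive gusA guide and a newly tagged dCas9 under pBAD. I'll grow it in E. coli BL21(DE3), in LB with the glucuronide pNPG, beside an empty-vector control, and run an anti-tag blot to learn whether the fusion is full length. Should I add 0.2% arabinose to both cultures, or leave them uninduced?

An additive shared by sample and control can mislead when it lowers the very quantity you hope to see lowered, because it uses up the room for a difference. Your cultures have the ingredients for that. Arabinose at 0.2% depresses GusA, probably through catabolite repression, which is why knockdown assays with this kind of construct should start from promoter leak alone.

Your question, though, is answered by the position of a dCas9 band. GusA may well fall in both cultures, but that can't change the length of the fusion. What you need is enough protein to see, and uninduced cells may give only a faint band.

Induce both with 0.2% arabinose as usual, load equal amounts of cells, and look for a band at about 160 kDa plus your tag that is absent from the empty-vector lane.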